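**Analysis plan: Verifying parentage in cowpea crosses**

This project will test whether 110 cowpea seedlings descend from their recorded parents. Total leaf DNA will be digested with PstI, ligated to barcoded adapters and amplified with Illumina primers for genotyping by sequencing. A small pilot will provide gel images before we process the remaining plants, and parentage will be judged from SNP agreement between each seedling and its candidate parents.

One common bean PstI protocol can yield a dimer-like mitochondrial product near 90 bp, whose template survives adapter cleanup. Cowpea therefore warrants checking.

Using our original PCR, we will amplify total-DNA, nuclear-enriched and water libraries beside equal undigested, unligated DNA, viewing them before size selection. Without a dominant short band, our protocol stands. A band absent from water and weakened by enrichment, with the smear preserved, suggests organelle DNA. Other patterns will prompt dimer, contamination or enrichment troubleshooting. For the organelle pattern, we will adopt Triton X-100 depletion, 72°C annealing and extension with suitably long primers, and 200 to 500 bp selection.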